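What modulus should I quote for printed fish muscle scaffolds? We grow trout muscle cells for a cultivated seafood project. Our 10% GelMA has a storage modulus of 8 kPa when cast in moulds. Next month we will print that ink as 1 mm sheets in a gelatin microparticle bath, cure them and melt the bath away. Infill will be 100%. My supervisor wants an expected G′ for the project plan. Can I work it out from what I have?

**Best answer:** Most people would trim the cast value for slight dilution and porosity, arriving at about a third of it, but that leaves the estimate far too high. Your sheets could be more than ten times softer than your castings. Bath particles probably get caught in the ink and leave pores when they melt. Full infill only tells the nozzle where to travel.

Divide the cast G′ by 15–20 instead. Your 8 kPa becomes roughly 0.4–0.5 kPa. Quote that as an order-of-magnitude estimate, and say it could be lower.

The divisor rests on narrow evidence, so check it for your ink and bath. Make three independent print batches with castings from the same ink. After bath removal, test 8 mm punches of both between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Also compare wet mass divided by freeze-dried mass after a day in your medium at 37 °C. Roughly doubled swelling is consistent with severe softening. Then update the plan with your measured modulus ratio.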